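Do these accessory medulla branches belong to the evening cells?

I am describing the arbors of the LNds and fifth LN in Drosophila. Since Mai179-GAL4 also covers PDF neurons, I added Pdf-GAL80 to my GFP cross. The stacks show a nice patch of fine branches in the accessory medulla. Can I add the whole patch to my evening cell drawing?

First confirm that the PDF neurons actually went dark. GAL80 can leave a whole group labeled even though that group expresses the gene supplying its promoter, so subtraction on paper could put LNv branches in your drawing. List all Mai179 cell types, stain this genotype for GFP, PER and PDF, and strike off only those you see lacking GFP. Trace any unwanted survivors first from their known anatomy. Assign the leftover branches provisionally, leave inseparable overlaps blank, and check the patch with a cleaner, independent evening cell driver.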